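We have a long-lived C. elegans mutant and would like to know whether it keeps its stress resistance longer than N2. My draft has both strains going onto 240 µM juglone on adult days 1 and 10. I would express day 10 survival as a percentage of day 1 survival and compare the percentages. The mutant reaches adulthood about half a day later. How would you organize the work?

First locate each strain's peak by testing days 1, 3, 5, 8, 10 and 12, timed from its own final molt. Wild-type juglone resistance can climb until about day 3, and day 1 can rank below day 12. A mutant that merely starts out more sensitive would look well preserved by your percentage.

Offset the egg lays so that every group meets the same fresh plates together. Maintain adults on 25 µM FUdR, and take hourly counts from at least three biological replicates of twenty per strain and age. Divide later median survival by that strain's peak median, and show the absolute times too.

Next, see whether the advantage holds on 2–4 mM paraquat and at 37°C, and redo the early juglone and heat tests without FUdR. An advantage limited to juglone is assay-specific. Uptake differences remain untested, and an early rise may reflect real defenses.

Treat round one as a pilot. Laboratories disagree on early trends, and the wild-type reversal, seen in one lab, may not apply to your mutant.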